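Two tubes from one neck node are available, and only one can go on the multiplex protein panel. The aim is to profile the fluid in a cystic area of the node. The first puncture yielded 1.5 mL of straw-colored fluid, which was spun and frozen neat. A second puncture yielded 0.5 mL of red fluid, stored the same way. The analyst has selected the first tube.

Protein recovery becomes limiting when a needle collects mere microliters that are then flushed into about a hundred times as much buffer. In that setting, a second pass's first flush can outperform a cleaner first pass. Here, the first puncture supplied 1.5 mL of the fluid of interest, stored undiluted, so that problem does not arise. The red tube offers no recovery advantage and probably contains blood introduced by sampling. Proceed with the first tube, at the dilution appropriate for the assay and with its usual quality controls.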